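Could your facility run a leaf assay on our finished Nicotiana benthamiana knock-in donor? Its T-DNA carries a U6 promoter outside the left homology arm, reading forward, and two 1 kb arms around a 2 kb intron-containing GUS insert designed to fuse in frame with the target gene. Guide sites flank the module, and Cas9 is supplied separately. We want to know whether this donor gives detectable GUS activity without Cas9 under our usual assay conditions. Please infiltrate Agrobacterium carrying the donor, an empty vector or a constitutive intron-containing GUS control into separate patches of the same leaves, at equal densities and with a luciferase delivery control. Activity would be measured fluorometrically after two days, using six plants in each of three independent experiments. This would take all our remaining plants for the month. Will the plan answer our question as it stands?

Your donor could plausibly make some GUS without any editing. Agroinfiltration delivers many T-DNA copies that can be transcribed without integrating, and the left arm might contain promoter activity or supply an in-frame start codon. The U6 promoter also points towards the insert, although polymerase III stops at short runs of thymidines and its transcripts are poorly suited to translation. None of this threatens the assay, because activity by any of these routes is what you want to detect. You would need other constructs to identify the source, but you haven't asked that.

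A misleading positive would have to come from something other than donor expression in plant cells. Agrobacterium cannot splice out the intron, so bacterial production of the enzyme is very unlikely. Leaf fluorescence, endogenous glucuronidase activity and the response to infiltration will all appear in the empty-vector patches, which receive the same bacterial density on the same leaves. Spillover from the strong positive control is a small risk when the patches are kept separate, as you propose.

What about a misleading negative? The constitutive control will show that the leaves can express and splice GUS and that extraction and detection worked, while luciferase will expose poorly infiltrated patches. Very weak expression could still fall below background, and more might accumulate after two days. However, you want to know what is detectable under your usual conditions, so those conditions are the right ones to test.

Using the month's remaining plants would worry me if the result were likely to be ambiguous. Comparing patches within a leaf removes much of the variation due to plant and leaf age, and eighteen plants across three experiments should distinguish a consistent signal from one odd batch. Adding constructs would take up leaf space without improving that comparison.

I can't predict whether the donor will be active, but I am confident that either outcome will answer your question. We can run it as it stands.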